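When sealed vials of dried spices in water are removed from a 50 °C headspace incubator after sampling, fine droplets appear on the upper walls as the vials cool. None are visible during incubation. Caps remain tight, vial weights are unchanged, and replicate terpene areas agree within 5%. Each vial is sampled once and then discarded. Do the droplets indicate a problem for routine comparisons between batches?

No, the droplets are ordinary condensation. The headspace becomes saturated with water at 50 °C, and the upper glass cools first when the vial comes out. Because this happens after sampling and each vial is used once, it cannot affect the result. Your stable weights and 5% agreement also indicate good seals and repeatable sampling.

Carry on with your batch comparisons, keeping the sample mass, grind, water volume and incubation time consistent. If you ever need a repeat, prepare a fresh vial.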